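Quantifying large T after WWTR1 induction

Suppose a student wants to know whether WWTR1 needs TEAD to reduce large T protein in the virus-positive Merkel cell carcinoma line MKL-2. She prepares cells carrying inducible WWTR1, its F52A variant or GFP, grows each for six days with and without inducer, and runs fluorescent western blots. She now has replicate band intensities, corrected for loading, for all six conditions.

The GFP lanes supply the reference for both proteins. Losing TEAD binding does not make WWTR1 inert: F52A can increase large T, so the gap between mutant and wild-type bands may combine a rise with a fall and overstate repression. Divide each induced intensity by its uninduced counterpart, then divide by the same ratio for GFP. Test the two resulting log2 values separately, allowing for either direction. Repression is supported as TEAD-dependent when the wild-type value is negative and the mutant value is zero or positive. Because evidence for the increase covers few cell lines, check it against RNA.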